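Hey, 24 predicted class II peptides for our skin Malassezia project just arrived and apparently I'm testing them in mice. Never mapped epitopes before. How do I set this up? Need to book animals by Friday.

Book about 24 mice, 12 for a screen and 12 for confirmation three to four weeks later. I'd colonize the skin, then test which peptides restimulate T cells in an IL-17A ELISpot, since Malassezia mainly drives Th17 responses. Use sex-matched, 8 to 10 week old mice of the strain used for the predictions (C57BL/6 for I-Ab). Before Friday, check that the predictions weren't for human HLA and that your protocol covers colonization and, as a fallback, immunization.

1. Dissolve the peptides in DMSO at 20 mg/mL and freeze aliquots. Make six pools of four, keeping most of each stock separate. Order precoated ELISpot plates now.

2. Colonize eight mice and give four vehicle alone, housed separately. A usual dose is roughly 10 million yeast in olive oil per ear. Use the species your peptides came from, and start cultures early in a lipid-rich medium such as modified Dixon.

3. Harvest ear-draining nodes and spleens at day 10 to 14, keeping animals separate. Nodes are the better source, but controls yield few cells and may need pooling.

4. Plate 300,000 cells per well in duplicate or triplicate, with each peptide at 5 µg/mL, for 24 to 48 hours. Include matched DMSO, heat-killed Malassezia and anti-CD3 controls.

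5. Define a hit beforehand, for example at least twice background and ten extra spots per well in several colonized mice, with negative vehicle animals.

6. Test single peptides from positive pools in the second cohort, adding a dose titration and class II blockade to confirm restriction.

If heat-killed yeast gives nothing while anti-CD3 works, check colonization first. If the yeast works but the pools don't, the predictions missed or the cells for each epitope are too rare to detect, so try a week of expansion with peptide before retesting.

If the pools stay negative or you can't colonize, immunize the second cohort with peptide pools in adjuvant to expand rare cells, and read IFN-γ and IL-17A around day 10. Recall separately with peptides and whole killed yeast, which tests natural processing. Both responses must exceed those in adjuvant-only mice. This may not recover more epitopes for a yeast, and hits still need confirming in colonized mice, ideally by tetramer enrichment.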